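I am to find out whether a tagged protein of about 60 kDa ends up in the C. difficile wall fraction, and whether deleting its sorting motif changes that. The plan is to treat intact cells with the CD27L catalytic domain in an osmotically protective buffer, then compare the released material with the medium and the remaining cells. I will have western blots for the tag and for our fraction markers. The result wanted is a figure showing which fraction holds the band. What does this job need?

This way of releasing protein reminds me of a problem in anchor mass spectrometry. CD27L is presumed to be an amidase, yet the stems on the released protein lack L-Ala and start at D-Glu. That is established for one overexpressed, tagged protein in one strain, and the cause is unknown. The main stem weighs the same as an untrimmed tripeptide, so anyone drawing it needs fragment ions to get the order right.

My readout, though, is a band in a fraction. One alanine is about 71 Da on a 60 kDa protein, roughly a tenth of a percent, which I couldn't see on a gel. The protein is released with or without that residue, whichever enzyme removes it. So the ordinary procedure will do.

1. I'll grow the full-length construct, the motif deletion and an untagged control side by side, and harvest them at matched density, saving the medium.

2. I'll wash the cells and split each suspension, adding the enzyme to one half and buffer alone to the other. That shows how much release depends on wall digestion.

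3. After our usual incubation, I'll spin gently, keep the supernatant as the wall fraction and lyse the pellet separately.

4. I'll load equal culture equivalents of medium, wall fraction and pellet, then probe for the tag. The untagged strain will reveal nonspecific bands.

5. I'll probe for the cytoplasmic and membrane markers, since broken cells could contaminate the wall fraction, and for the wall marker to check recovery.

6. I'll compare the distribution of the tag between the two constructs.

If the band appears in the digest supernatant, depends on the enzyme and comes with clean markers, I'll report that the protein is in the wall fraction. I'm going ahead with the blots as planned, with no stem analysis.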